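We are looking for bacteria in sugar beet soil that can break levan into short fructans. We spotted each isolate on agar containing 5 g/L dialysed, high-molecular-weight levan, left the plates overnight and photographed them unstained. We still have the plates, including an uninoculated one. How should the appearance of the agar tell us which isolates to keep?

Keep every isolate that makes the surrounding agar either cloudier or clearer, and record the two changes separately.

This rule follows from how a halo forms. Enzyme spreads outward, so digestion decreases with distance from the growth. An endo-levanase cuts within chains, first producing intermediate fragments, and partly digested levan can scatter more light than intact levan. Clearing probably requires those fragments to be hydrolysed too. Moving inward, you would therefore expect unchanged, turbid and finally clear agar. If digestion never reaches the last stage, only a cloudy halo appears, and a search for clearing misses the isolate.

Cutting also predicts small products inside the halo. Melt plugs from each zone, its border, distant agar and the uninoculated plate at 100°C, and run them on silica thin-layer chromatography beside levan, fructose and short fructan standards. A ladder found only in or beside the zone supports endo-cleavage, whereas fructose alone suggests exo-cleavage.

The evidence covers one enzyme and one levan. Secreting soil bacteria may look different, so chromatograph a pilot plate before fixing your rule.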